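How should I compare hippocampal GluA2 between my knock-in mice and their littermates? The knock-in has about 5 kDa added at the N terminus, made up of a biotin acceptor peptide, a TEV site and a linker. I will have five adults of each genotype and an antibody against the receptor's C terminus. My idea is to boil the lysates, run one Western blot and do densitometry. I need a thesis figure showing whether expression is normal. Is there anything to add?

Yes, cut the tag off before you quantify, and hold off on boiling. With that insert attached, GluA2 blots as a weak, smeared doublet. After cleavage it gives one band at the wild-type level, so your current plan would suggest an expression defect that isn't there. Why the tag costs signal is unresolved, but the fix doesn't depend on the explanation.

Your antibody is suitable, since the C terminus stays with the receptor. Make lysates without SDS, heat or iodoacetamide, all of which inactivate TEV. Halve each one, wild types included, and give one half TEV and the other vehicle for 1 hour at 30°C. Pilot one part enzyme to fifty parts protein by mass, at pH 8 with 1 mM DTT.

Then denature and blot all four conditions together in the linear range. Digestion should leave one band near wild-type size, remove anti-tag signal and leave wild type unchanged. Measure the whole band region, smear included, and normalize to loading. Put the cleaved knock-in/wild-type ratio and its confidence interval in your thesis.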